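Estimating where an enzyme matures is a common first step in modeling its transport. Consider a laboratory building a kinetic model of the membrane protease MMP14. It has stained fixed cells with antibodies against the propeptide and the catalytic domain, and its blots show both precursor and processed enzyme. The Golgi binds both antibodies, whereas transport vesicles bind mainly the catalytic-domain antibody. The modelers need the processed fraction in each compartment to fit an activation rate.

A rate fitted straight from these images could credit the vesicles with cleavage that never occurred. Vesicles can lack precursor staining even in cells with no detectable processed protein. A conformation or binding partner may obscure the propeptide locally, and this could account for the entire apparent conversion. Denatured lysates would not reveal the problem.

The decisive preparation is to find cells with precursor alone on a reducing blot, then stain and image both lines identically. For each antibody, measure the cytoplasmic coefficient of variation (100 × standard deviation / mean) in summed stacks and the three-dimensional Pearson correlation with a vesicle marker. Compare the gaps between antibodies over at least three independent cultures.

If the control retains the gap, or no control exists, the processed fraction must remain unknown in the model. If the gap appears only with cleavage, confirm it by blotting isolated compartments, and estimate the fractions from those bands.

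Masking is an inference from limited evidence. Knockout cells will help check the alternative that the vesicle signal is off-target.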